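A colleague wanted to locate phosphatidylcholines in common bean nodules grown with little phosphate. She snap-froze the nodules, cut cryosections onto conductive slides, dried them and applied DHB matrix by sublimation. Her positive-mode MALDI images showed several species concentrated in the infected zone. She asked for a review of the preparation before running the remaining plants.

Her preparation is appropriate, and she should continue. Frozen nodule sections become a concern when N-glycans must be enzymatically released from proteins on the slide, where formalin fixation and paraffin embedding are the safer default. She is measuring lipids, which need no release and would dissolve in the ethanol and xylene used for embedding. Since experience with nodule preparations is mixed among labs, she should check on one section that signals stop at edges and cracks, and confirm key assignments by fragmentation.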